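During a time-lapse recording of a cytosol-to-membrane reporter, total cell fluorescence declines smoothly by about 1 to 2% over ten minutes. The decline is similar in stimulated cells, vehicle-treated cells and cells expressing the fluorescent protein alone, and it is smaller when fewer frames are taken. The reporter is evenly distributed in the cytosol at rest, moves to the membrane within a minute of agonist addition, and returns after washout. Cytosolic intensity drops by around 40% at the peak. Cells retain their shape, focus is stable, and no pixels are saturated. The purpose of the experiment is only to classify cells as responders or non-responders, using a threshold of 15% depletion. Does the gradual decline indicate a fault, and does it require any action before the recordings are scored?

No, the decline is not a fault, and the recordings can be scored without correction. It is mild photobleaching, since it depends on the number of frames and also occurs with the fluorescent protein alone.

A loss of 1 to 2% is far below both the 15% threshold and the 40% response, and only a fraction of it accumulates in the minute the response takes. Use the frames just before agonist addition as each cell's baseline, and keep the same imaging settings.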